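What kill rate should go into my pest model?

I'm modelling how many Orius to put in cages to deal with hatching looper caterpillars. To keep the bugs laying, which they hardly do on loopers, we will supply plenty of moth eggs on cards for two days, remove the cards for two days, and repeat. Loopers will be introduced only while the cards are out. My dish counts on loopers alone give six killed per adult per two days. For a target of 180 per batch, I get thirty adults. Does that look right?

You may need closer to a hundred. Six is the kill rate of a bug that has been living on an inadequate diet. Removing the cards does not promptly recreate that animal, because a well-fed Orius can mostly ride out two days without bothering with poor prey.

Use r × B for each looper period, with B = 6 and r initially 0.3. That gives 1.8 kills per adult, and 180/1.8 = 100 adults. Thirty would take only about 54. If your model averages over the whole schedule, multiply also by the fraction of time loopers are present, giving 15% of the looper-only rate. Don't count on leftovers being cleared once the cards return, since r is nearer 0.1 with both foods available.

These factors are thinly supported, and searching a cage differs from searching a dish. Run your schedule beside looper-only cages for several cycles, with equal surplus prey. Count survivors at each switch, record bug deaths, and correct using cages without predators. Put that measured rate into the model.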